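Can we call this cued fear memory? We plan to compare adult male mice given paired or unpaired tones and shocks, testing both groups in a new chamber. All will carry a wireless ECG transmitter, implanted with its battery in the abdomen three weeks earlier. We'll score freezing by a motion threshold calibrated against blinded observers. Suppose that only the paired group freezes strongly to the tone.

Best answer: People will raise sensitisation by shock, but your unpaired group controls for that. The other thing to examine is that immobility is being measured in animals bearing hardware, which can mislead when the hardware encourages a resting pose that mimics the response. With wireless headstages, even adult males can prop the device on the floor or wall, probably owing to its weight, making freezing unscorable even by hand. Such experiments need a pilot, and sometimes lighter equipment or a separate cohort.

That requires something on the head to prop, however, and your transmitter is in the abdomen. The result would therefore support an associative memory for the tone. Score the video as planned, and report baseline and tone freezing for both groups.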